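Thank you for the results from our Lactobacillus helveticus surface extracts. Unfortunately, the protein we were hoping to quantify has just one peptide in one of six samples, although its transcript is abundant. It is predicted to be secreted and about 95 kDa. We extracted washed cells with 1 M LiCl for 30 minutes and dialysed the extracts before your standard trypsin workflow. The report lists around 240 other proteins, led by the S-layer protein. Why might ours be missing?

Most likely, your protein stayed on the cells. LiCl releases many noncovalently bound proteins such as the S-layer, but leaves behind covalently anchored ones and some that are just tightly bound. With 240 identifications, a general workflow failure is unlikely, and one peptide is too little to quantify.

In order of likelihood:

- It is anchored or tightly bound. Check for a C-terminal LPXTG-type motif, hydrophobic stretch and positively charged tail. If present, use a mutanolysin wall digest or trypsin shaving. Both can also recover tightly bound proteins that lack the motif. A lipobox or retained transmembrane helix calls for an SDS extract instead.
- It is released into the medium. Washing would discard it, so TCA-precipitate the supernatant, ideally from a low-peptide medium.
- It was lost or masked. S-layer protein precipitates during dialysis, potentially taking others along, and can swamp minor peptides. Include any precipitate, or send a gel slice covering roughly 80 to 150 kDa.
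- Little protein accumulates. Abundant transcript doesn't guarantee abundant protein, so try both exponential and stationary cells.

Check the sequence first, including whether it should yield usable tryptic peptides. Then send us supernatant, undialysed LiCl extract, a wall digest of the extracted cells and the remaining pellet from one culture before repeating all six. If it is faint everywhere, targeted MS or a second protease would be our next step.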